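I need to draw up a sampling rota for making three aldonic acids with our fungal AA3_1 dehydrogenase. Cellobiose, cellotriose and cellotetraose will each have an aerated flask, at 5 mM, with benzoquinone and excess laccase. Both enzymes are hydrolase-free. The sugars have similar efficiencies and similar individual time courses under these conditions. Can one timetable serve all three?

Acceptor exhaustion isn't a concern with laccase and air recycling it. I do pause at assuming equal progress from single-substrate data, since that can fail once substrates share an enzyme. With an AA3_1 dehydrogenase, longer chains can pull ahead in a mixture, and a common stopping time could catch cellobiose lagging.

Whatever its unknown cause, though, that discrepancy needs different chain lengths in the same vessel. Each of my flasks holds one, and there's no hydrolase to generate others. The individual time courses therefore describe exactly the reactions I'm running. I'll give the flasks equal enzyme doses, start them together, and sample and harvest on one timetable taken from those curves.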